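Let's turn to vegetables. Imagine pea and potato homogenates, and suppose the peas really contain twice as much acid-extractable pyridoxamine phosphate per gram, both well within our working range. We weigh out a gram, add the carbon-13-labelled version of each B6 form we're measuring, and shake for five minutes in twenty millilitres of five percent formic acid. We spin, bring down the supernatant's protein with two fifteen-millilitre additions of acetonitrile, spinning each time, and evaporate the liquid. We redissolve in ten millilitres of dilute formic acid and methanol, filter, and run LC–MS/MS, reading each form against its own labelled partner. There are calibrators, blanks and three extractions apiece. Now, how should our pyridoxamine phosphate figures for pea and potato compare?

Our pea figure should come out at about twice our potato figure, give or take the scatter among the three extractions.

The reason lies in when we add the label. Pyridoxamine phosphate is very polar, and we might well lose some with the material that the acetonitrile brings down, or leave some behind when we redissolve the residue. A protein-rich pea and a starchy potato need not lose the same share. But the carbon-13 partner has been there since before the extraction, and once the two are mixed in solution, every step removes the same fraction of each. If we lose half the vitamin, we lose half the label, and their ratio stays put.

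The same holds in the mass spectrometer. The two compounds leave the column together, so whatever suppresses the ionisation of one suppresses the other equally. Pea and potato may give quite different raw peak areas for the label without disturbing our calculated concentrations. Nor should the vegetables' phosphatases do much, since five percent formic acid puts us at roughly pH 2, and any breakdown in the extract would affect the labelled form too.

We are comparing acid-extractable amounts, so anything that stays locked in the tissue lies outside the question. With both samples comfortably in range, we convert each peak ratio through the calibrators, divide by the weight taken, and recover a pea-to-potato ratio close to two to one.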